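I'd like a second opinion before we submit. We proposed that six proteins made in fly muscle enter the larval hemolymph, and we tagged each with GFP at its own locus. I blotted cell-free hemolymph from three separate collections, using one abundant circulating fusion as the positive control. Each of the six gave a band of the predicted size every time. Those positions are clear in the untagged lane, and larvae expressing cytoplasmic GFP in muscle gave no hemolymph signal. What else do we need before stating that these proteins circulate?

Every one of your candidates produced a band, so you have no blank lanes to explain. You can report the result with the controls you already have.

Extra calibration matters when some candidates fail to appear and their absence is used to judge them or the list they came from. A tag can hinder secretion or be removed during processing, and scarce proteins can disappear into background. In that situation you would blot a panel of similarly tagged, known circulating proteins to estimate the miss rate. Here nothing was missed, and that estimate would not change your conclusion.

Write it up in the usual way:

1. Show the full blots with each expected fusion size marked, and state that the bands appeared in all three collections.
2. Include the untagged lane, which addresses antibody background.
3. Include the cytoplasmic GFP lane, which addresses leakage from muscle during bleeding.
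4. State that all six tagged proteins were detected in hemolymph, supporting their circulation, and keep the claim to those six.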